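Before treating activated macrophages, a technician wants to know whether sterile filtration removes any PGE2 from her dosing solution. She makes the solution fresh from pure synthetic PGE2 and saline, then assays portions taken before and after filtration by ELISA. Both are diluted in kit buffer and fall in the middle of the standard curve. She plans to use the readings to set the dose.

1. When can the usual direct reading of an ELISA mislead?

It can overestimate PGE2 in activated macrophage supernatants, probably by detecting related cyclooxygenase products. Experience varies, so check such samples against mass spectrometry.

2. Does that concern apply to her solution?

No. It contains only synthetic PGE2 and saline, with no cells to contribute related lipids.

3. How should she proceed?

She should read both concentrations from the curve, correct for dilution, and dose using the filtered value. The fraction lost is 1 − (filtered ÷ unfiltered).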